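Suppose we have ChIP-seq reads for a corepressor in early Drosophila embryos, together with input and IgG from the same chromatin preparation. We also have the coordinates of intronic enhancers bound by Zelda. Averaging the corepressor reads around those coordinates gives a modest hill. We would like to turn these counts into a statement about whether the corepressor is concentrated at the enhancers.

A fragment must be released, recovered and mapped before it is counted. Call its combined yield b, and its chance of surviving immunoprecipitation e. With library scale factors k and m, expected counts are approximately

C = k × b × e for ChIP, and I = m × b for input.

Comparing ChIP at test sites (t) and controls (c) gives Ct/Cc = (bt/bc)(et/ec). At accessible sites, bt/bc alone can reach two or three. Mappability correction addresses only part of b, flat controls say nothing about bt, and IgG may be too sparse to reveal it. Input measures it directly, since It/Ic = bt/bc. Therefore

R = (Ct/It)/(Cc/Ic) = et/ec.

The cancellation requires a shared b, so use input from the same embryos and protocol, at similar depth. Treat both libraries identically, deduplicating each replicate before pooling and counting read midpoints once. Give each enhancer an unbound partner in the same transcript, equally far from the corresponding splice site. Sum across sites by bin, widening bins where input is thin, and plot the four counts and both ChIP/input ratios.

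If et = ec, ChIP and input divide between the site classes in equal proportions. Fisher's exact test on [[Ct, It], [Cc, Ic]] tests this in each bin. Substituting a central window and two flanks of equal total width tests for a local peak. Because reads are not fully independent, shuffle site labels, keeping ChIP and input paired, until the share of bins with P < 0.01 settles. Lower the cutoff if that share is clearly above 1%. Verify that a known target survives normalization.

An R near one means no detectable average enrichment. However, R also grows when input alone dips, so inspect It. Moreover, e includes nonspecific capture, notably at active promoters and highly transcribed genes. Establishing occupancy therefore requires an independent assay, or loss of enrichment with the same antibody in embryos lacking the protein.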